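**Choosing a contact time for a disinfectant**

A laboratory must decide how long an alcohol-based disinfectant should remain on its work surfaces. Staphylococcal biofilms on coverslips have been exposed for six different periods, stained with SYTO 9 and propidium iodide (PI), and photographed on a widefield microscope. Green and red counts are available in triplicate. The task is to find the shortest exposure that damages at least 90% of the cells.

The natural first move is to plot percentage red against time and read off where it reaches 90%. That time may be too long. SYTO 9 also labels the cell perimeter, where PI cannot displace it. Damaged cells that have apparently lost their nucleic acids therefore become PI-negative rings, which widefield optics blur into green dots. The curve gives only minimum damage.

Before fitting, image treated, untreated and killed samples by structured illumination, inspecting each channel separately. Count green interiors without PI (I), red interiors regardless of rim (R), and hollow green rings without PI (H). Plot (R+H)/(I+R+H), measuring H at every exposure because its share may change. Confirm the chosen time with colony counts before claiming killing.

Look also for red shells around green interiors. These suggest extracellular nucleic acids on intact cells and, if common, mean the original curve is no longer a minimum.

Evidence for rings is qualitative, chiefly from ethanol-treated *Staphylococcus aureus*, and laboratories disagree, so verify the pattern with your disinfectant.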